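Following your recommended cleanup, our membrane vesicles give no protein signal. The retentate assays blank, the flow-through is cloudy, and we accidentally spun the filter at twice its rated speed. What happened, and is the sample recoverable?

The filter membrane or its seal almost certainly failed at that speed, letting your vesicles through. They are probably in the cloudy flow-through and largely recoverable, so keep every fraction on ice, along with the device.

1. Assay the mixed flow-through for protein against a buffer blank. Lipid and turbidity can distort the reading, so a quick SDS-PAGE gel beside the starting material is more convincing.
2. If the protein is there, pellet the vesicles at about 100,000 g for an hour at 4 °C and resuspend gently in a small volume of your ammonium acetate. Repeat once to remove remaining salt.
3. Without an ultracentrifuge, use a new, prerinsed filter at about half its rated force, checking that the centrifuge is set in g rather than rpm. Spin in short bursts and mix between them. Dialysis is gentler if you don't need to concentrate.
4. If the flow-through has little protein, the vesicles are probably stuck on the old membrane. Soak it in 50 to 100 µL of buffer for ten minutes, pipette gently across it, and assay the rinse.

Before spraying, disperse the vesicles with your usual sonication and spin briefly to remove filter debris. Compare the spectrum with an earlier good one if you can. Make a fresh prep if the material stays clumped or you need quantitative comparisons, since losses may be uneven.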